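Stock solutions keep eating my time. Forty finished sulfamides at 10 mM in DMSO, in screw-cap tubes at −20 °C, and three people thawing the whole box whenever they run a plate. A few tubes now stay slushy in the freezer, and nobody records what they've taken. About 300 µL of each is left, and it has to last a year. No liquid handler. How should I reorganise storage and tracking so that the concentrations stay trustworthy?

Split the stocks once into aliquots, so that nobody thaws the masters again. The slushy tubes have almost certainly absorbed water, which dilutes them and can precipitate compound.

- Warm the tubes sealed to room temperature, vortex, spin and inspect them.
- Check slushy or cloudy ones by HPLC against a fresh standard, and remake from solid in dry DMSO if they are over 10% out.
- Dispense ten 20 µL portions into O-ring tubes, keeping the remaining 100 µL as a reserve.
- Freeze them as ten complete sets, each bagged with desiccant.
- Share one working set, kept desiccated at room temperature and replaced every five weeks.

Put a sign-out sheet on the freezer for name, date and set number, and recheck a few compounds at six months.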